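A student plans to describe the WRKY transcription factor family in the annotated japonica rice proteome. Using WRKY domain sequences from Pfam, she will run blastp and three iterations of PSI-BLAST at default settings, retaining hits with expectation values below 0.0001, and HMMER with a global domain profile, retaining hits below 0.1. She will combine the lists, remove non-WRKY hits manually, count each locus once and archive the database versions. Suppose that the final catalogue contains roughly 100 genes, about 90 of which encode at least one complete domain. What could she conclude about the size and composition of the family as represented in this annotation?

The main question is whether her searches could miss enough members to change the picture. The WRKY domain is about 60 residues long and strongly conserved, so intact copies usually score far better than these cutoffs. A global profile can overlook fragments, but blastp and PSI-BLAST align locally and cover that weakness. The permissive HMMER threshold mostly admits false hits, which she will remove. Provided she keeps recognisable variants such as WRKYGKK, I would expect a few losses at most, whereas changing the overall estimate would take dozens.

Gene models may also be truncated, merged or absent. That matters for the true genomic count, but her claim concerns this annotation, and counting each locus once prevents inflation by isoforms.

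She can conclude that the annotation contains a large WRKY family of roughly 100 genes, about 90% encoding at least one complete domain and about 10% having only partial domains as annotated. That should be a nearly complete inventory for the archived release. The partial ones could be pseudogenes, real truncated proteins or faulty models, which these searches cannot distinguish. Subgroup assignments would need domain counts and alignment, and expression or function would need separate evidence.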